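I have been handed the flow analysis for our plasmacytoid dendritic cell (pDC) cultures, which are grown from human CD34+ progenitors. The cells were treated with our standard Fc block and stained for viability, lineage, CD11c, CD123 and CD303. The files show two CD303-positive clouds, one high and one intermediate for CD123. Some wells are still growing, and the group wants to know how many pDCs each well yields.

Before I add those clouds together, I need to know what holds the antibody on the intermediate cells. It could be largely nonspecific binding, probably to the high-affinity Fc receptor CD64. That would inflate my yield by (high + intermediate)/high, possibly severalfold.

Our standard block doesn't reassure me, because this binding can survive it. A fluorescence-minus-one tube won't help either, since it lacks the very antibody I doubt.

So I need fresh cells, split five ways: unblocked, our standard block, purified human IgG, TruStain FcX, and IgG plus FcX. The combination matters most. I'll start with 2.5 µL of each blocker in 50 µL total, titrate the IgG, and stain without washing after 15 minutes at room temperature.

Within live, lineage-negative, CD11c-negative cells, I'll compare CD303 intensity and percent positive for each cloud separately. If the intermediate signal collapses, my yield comes from the CD123-high cells that keep CD303. If it holds, I'll sort both clouds and measure CLEC4C mRNA, which encodes CD303. Until then, I'm marking the intermediate staining as unverified.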